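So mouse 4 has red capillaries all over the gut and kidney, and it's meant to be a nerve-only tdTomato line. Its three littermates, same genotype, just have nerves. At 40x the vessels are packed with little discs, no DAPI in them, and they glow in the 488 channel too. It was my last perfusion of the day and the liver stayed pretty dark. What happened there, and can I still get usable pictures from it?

Those are almost certainly red blood cells left by an incomplete perfusion. They have no nuclei and autofluoresce in both green and red after aldehyde fixation, and the dark liver says the blood never cleared. There's no reason to suspect the line, and you can probably still get usable pictures.

I'd try these in order.

1. Check that the nerves look as crisp as the littermates', since fixative won't have circulated well either. If the tissue was postfixed promptly, they are probably fine.

2. Capture the 488 channel alongside tdTomato, provided you have no stain in it. Blood will appear in both and nerves mainly in red, so an overlay separates them. You can then subtract a scaled green image or use spectral unmixing, taking care not to erase fibers running along vessels.

3. Quench a spare section with TrueBlack or 0.1% Sudan Black B in 70% ethanol, allowing about 10 minutes for Sudan Black. Expect only partial suppression, and check that the tdTomato survives before treating the rest.

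4. If fine fibers are still obscured, stain with anti-RFP and an Alexa Fluor 647 secondary, since blood is much dimmer in far red. Skip Sudan Black on those sections because it adds background there.

That should do for showing anatomy, with any subtraction disclosed. I'd leave mouse 4 out of intensity measurements and automated fiber counts, recording failed perfusion as the reason, and use the littermates for the main figures.

As for the perfusion itself, the usual culprits are a needle that slipped or crossed the septum, an air bubble, or clotting after a slow start. Next time, check the reservoir and line before each mouse, keep the tip just inside the left ventricle, and open the right atrium. Run about 20 ml of PBS with 10 U/ml heparin at 5 to 10 ml/min, and wait for the liver to pale before switching to fixative. If the lungs swell or fluid comes from the nose, pull back and reseat the needle.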